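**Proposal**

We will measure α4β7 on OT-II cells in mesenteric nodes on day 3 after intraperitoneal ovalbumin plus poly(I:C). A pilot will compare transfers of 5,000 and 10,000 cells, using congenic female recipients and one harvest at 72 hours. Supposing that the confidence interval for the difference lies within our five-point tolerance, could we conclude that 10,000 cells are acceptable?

**Review**

Approving a dose from one harvest made me pause, because an effect can subside before it is inspected. Serotonin in lesioned rat cortex, for instance, can recover within three months and conceal an earlier depletion.

OT-II transfers have such a trap. Despite the expected competition for priming, 50,000–200,000 cells raise the day 3 α4β7+ fraction relative to 5,000, with no detectable change in CXCR5+ frequency or relative egress. A day 5 pilot misses this because the fractions have converged.

That error needs time to pass between the moment of interest and the check. Your 72-hour harvest is day 3, so any bias relevant to your experiment would be present in the pilot. The supposed result would justify 10,000 cells for this readout, within your tolerance. Run the single harvest as proposed.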